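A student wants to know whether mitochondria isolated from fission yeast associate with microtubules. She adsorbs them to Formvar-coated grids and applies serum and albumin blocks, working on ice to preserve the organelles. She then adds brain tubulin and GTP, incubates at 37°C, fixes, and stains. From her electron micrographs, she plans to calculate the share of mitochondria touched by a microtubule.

**1. Why might that share overstate binding?**

The grids were blocked cold but used warm. Such film can retain microtubules even without a sample, and some will lie against mitochondria by coincidence. Warming may uncover adhesive sites, though this has not been proven.

**2. What should she change, and would prewarming in buffer do?**

She should repeat the assay with an added block at the incubation temperature. After the cold blocks and a rinse, each grid gets 15 minutes at 37°C on 10% goat serum, with protease inhibitors at 1:100 to limit proteolysis. A quick rinse and the tubulin follow. Buffer alone contains no protein to occupy exposed sites.

**3. How can she tell whether the new counts are meaningful?**

Support for this step comes from one assay system, so she must check it on grids lacking mitochondria. Unblocked film should show polymerization, cold-blocked film reveals her original background, and film blocked at both temperatures should be nearly clear. If necessary, she extends the warm block and retests. Mitochondria must then contact microtubules more often than size-matched, identically blocked latex beads do.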